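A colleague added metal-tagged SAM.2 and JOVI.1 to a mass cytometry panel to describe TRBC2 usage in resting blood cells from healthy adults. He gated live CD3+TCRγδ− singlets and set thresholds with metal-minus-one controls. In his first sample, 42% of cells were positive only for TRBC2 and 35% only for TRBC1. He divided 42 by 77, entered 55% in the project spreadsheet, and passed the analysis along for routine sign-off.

**Review**

The 55% should be withheld, because the calculation discards 23% of the gated cells. Only about 1–2% should carry both chains, so most of that remainder is presumably double negative. In healthy blood with well-resolved TRBC1, such cells are probably TRBC2+ cells that stained too faintly.

Anti-TRBC2 reagents differ, and SAM.2 can undercount. Weak labeling merges with background whether the tag is a metal or a fluorophore. A minus-one control cannot show how many positives lie below threshold, and dividing by single positives does not recover them. The true value here may be in the low to middle sixties.

I recommend the following steps.

1. Display TRBC1 against TRBC2 for every donor, retaining all four quadrants in the denominator.
2. Titrate another anti-TRBC2 reagent, such as JX1.1 or KFNM, alongside the present one. Judge by separation, since affinity alone does not predict it. Fluorescence results are inconsistent between laboratories and may not transfer to metal conjugates, so this local check is essential.
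3. Confirm that the remaining antibodies do not reduce the JOVI.1 signal, and that any secondary reagent detects only its own primary.
4. Co-stain several healthy donors using the same live, single CD3+TCRγδ− gate. Expect two distinct groups, with double negatives at or below about 3%. The TRBC2+ and TRBC1-negative percentages should differ by only a few points.
5. With a passing stain, enter 100 × TRBC2+ αβ cells / total αβ cells.

The existing files may still be usable if TRBC1 forms two clean peaks. Place the boundary in the trough and calculate 100 × TRBC1-negative αβ cells / total αβ cells. Mark this as inferred, noting that it omits double positives and is inflated by stray γδ cells or missed TRBC1+ cells.

That fallback should not be extended to activated cells or patient specimens. Activated and malignant cells can lose surface receptor, and even patients without T cell cancer can show false dim subsets with TRBC1 alone.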